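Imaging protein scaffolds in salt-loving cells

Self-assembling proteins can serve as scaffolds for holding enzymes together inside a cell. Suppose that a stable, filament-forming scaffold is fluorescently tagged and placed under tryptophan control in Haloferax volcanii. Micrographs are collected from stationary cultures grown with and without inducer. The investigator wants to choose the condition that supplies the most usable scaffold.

Counting cells with foci cannot settle this choice, because promoter leakage can make foci just as common without inducer. Measure their number, size and intensity above background under identical, unsaturated exposure. Then dilute both cultures and image every six hours for eighteen hours. Leakage tends to give multiple small spots, about tenfold dimmer, that disappear within roughly twelve hours. Even mild continuous induction can give one bright, lasting body, probably aggregated protein. If it persists, induce less or more briefly. This pattern rests on a single fusion without biochemical confirmation, so verify it for each scaffold.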